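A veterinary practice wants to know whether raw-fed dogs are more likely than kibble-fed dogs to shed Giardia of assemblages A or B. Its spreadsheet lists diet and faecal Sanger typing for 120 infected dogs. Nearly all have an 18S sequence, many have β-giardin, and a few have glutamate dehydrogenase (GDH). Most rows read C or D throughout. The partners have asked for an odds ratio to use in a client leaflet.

Before calculating anything, recode as "undetermined" every dog whose only evidence is C or D at 18S and β-giardin, however well the two agree.

The reason lies in how a row gets filled. A dog can shed several assemblages together. Each primer pair copies some more efficiently than others, the advantage compounds over the cycles, and Sanger sequencing displays mainly the winner. A second locus helps only if its preferences differ. Since 18S and β-giardin both often miss B, a dog with D alone and a dog with D plus B can have identical rows. An odds ratio that counts both as negative partly measures which dogs happened to get fuller testing.

Build the outcome as follows.

1. Complete all three loci for both diet groups. GDH can expose the missing B, but expect many failed reactions and consider adding assemblage-specific PCRs.
2. Credit each dog with every assemblage found. Disagreement probably means a mixture, although surprises need repeating because contamination or recombination could be responsible.
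3. Code "yes" for reliable A or B anywhere. Code "no", meaning none detected, only where assays able to reveal both in mixtures have worked. Leave the rest undetermined.
4. For each assay and assemblage, divide the dogs it detected by those detected by any assay. This overstates sensitivity, since infections missed by all go uncounted. Known DNA mixtures are a more direct check, and published detection rates are too thinly supported to serve as corrections.
5. For each diet, report the minimum frequency among infected dogs, yes / (yes + no + undetermined), with the undetermined count.

Only then compare the diets. Recalculate the odds ratio with the undetermined dogs counted as positive in one group and negative in the other, and then the reverse. If the conclusion changes, these data alone cannot settle it. The leaflet should also say that carrying A or B does not prove transmission to people.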